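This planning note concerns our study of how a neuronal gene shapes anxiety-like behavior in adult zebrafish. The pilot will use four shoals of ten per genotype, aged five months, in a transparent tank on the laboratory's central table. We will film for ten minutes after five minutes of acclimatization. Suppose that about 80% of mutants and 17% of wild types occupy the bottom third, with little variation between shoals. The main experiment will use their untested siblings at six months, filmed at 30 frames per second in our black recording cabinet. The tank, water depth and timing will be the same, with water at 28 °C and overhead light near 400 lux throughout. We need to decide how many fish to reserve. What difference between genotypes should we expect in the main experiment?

Can I simply carry over the pilot difference? It would be 80 − 17 = 63 percentage points, provided both genotypes respond to the main experiment as they did to the pilot.

Could age, handling or filming upset that? Five- and six-month-old fish are both adults, the siblings share a background, and being untested they cannot have habituated. Thirty frames per second is ample for scoring depth, and tank, timing, temperature and overhead light are matched.

What does bottom dwelling depend on that I have not matched? It reflects how threatening the fish finds its surroundings, and a transparent tank makes those surroundings part of the test. On the central table, the fish see an open room and possibly moving people. In the cabinet, they see dark, still walls. Adult zebrafish generally treat dark surroundings as refuge, and equal overhead lux does not make these views equivalent.

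Would both genotypes shift equally, preserving the gap? I doubt it. Wild types, at 17%, are already below the one third expected from even use of depth and have little room to fall. Mutants have plenty. If their phenotype is an exaggerated response to visual exposure, the cabinet could remove its trigger. A constitutive anxiety or buoyancy defect could persist, but the pilot cannot distinguish these possibilities, however well its shoals agree.

What should I expect, then? I expect a difference substantially smaller than 63 points, possibly near zero, mainly because mutants leave the bottom. I am moderately confident of the shrinkage, but cannot honestly put a number on it. I would run the pilot's four shoals per genotype in the cabinet too, with setting order counterbalanced, and keep all the siblings reserved until I can size the experiment from that difference, counting shoals as the replicates.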